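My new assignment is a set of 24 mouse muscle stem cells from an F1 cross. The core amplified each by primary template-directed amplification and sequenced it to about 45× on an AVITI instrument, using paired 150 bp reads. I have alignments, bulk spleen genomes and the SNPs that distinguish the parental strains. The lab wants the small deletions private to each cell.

Short reads from a real deletion sometimes look like reference because they were mapped or clipped wrongly. That happens during alignment, so this chemistry and instrument will not spare me. A spotless-haplotype rule can lose something like 30% of real events.

I'll rescore reads against each breakpoint consensus, then ask for at least two supporters, at most one dissenting read on the same parental chromosome, and no supporters on the other. Spleen will identify inherited events.

Being lenient means I need another guard against chimeras. For every cell, I'll divide the number of candidates with c supporters by the number of sites with c phaseable reads, and fit k1 + k2·exp(−k3(c−2)), keeping parameters nonnegative. The exponential represents error. My cutoff will be the lowest count where it makes up under a tenth of the total rate, summing both from there up. Cells that won't fit or don't decay get dropped.

The one-read allowance comes from MDA, and I can't assume it is optimal here. I'll first compare how many phaseable germline heterozygous deletions I recover allowing zero versus one.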